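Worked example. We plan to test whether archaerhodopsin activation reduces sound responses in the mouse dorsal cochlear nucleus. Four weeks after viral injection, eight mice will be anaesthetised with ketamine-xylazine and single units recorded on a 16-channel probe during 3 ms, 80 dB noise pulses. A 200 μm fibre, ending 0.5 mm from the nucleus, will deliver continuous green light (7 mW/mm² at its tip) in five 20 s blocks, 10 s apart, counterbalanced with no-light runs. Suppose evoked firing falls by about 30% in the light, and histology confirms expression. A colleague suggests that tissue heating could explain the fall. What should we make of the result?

Our probe counts spikes, so anything that changes excitability during illumination could resemble archaerhodopsin at work. Let's imagine the opsin were absent and ask what the light alone would do.

Heating can alter firing, so we need the total power. A 200 μm fibre has a face of about 0.031 mm², which at 7 mW/mm² delivers only 0.22 mW. Continuous green light warms brain by roughly a few tenths of a degree per milliwatt, giving around 0.1°C or less here. Heat diffuses away within seconds, so five blocks will accumulate little more. A 30% fall would plausibly need a degree or more, at least ten times our estimate.

Could light on the electrodes hide spikes? Photoelectric artefacts are mainly switching transients and slow offsets, which should not remove well-isolated spikes throughout 20 s blocks. Anaesthetic drift could lower firing, but counterbalancing spreads that across both conditions. Without the opsin, then, we would expect essentially unchanged responses.

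We should read the result as archaerhodopsin activation reducing sound-evoked firing by about 30%, whether directly in the recorded cells or through their inputs. Opsin-negative mice would provide confirmation, but heating is not a credible explanation at this power.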